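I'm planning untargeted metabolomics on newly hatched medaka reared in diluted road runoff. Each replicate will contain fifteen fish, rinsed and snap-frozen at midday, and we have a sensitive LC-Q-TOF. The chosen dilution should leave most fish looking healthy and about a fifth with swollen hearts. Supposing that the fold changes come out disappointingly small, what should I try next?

Before raising the dose, consider that each replicate spans two kinds of animal. A group figure can describe neither kind well, because those that escape an effect soften the result for those that suffer it. In stressed cell cultures, for example, some dividing cells enter rest and survive better, so counting them among the dividers disguises how badly the others fare.

I suspect your healthy-looking hatchlings could do likewise. A doubling confined to one fifth of the fish would appear as a 20% rise, and you could mistake a serious disturbance in a few for a slight one in all.

I would test one fish per replicate. With zebrafish at 96–120 hours, one larva can provide as many quality-filtered features as ten. Reports are mixed even for that species, and medaka need their own check. Extract one, two and ten freeze-dried hatchlings, each sample in 500 µL of 80% isopropanol, and compare filtered feature counts and your priority metabolites. If singles suffice, analyze 8–12 individually scored fish per condition, pooling only for quality control. If my suspicion is right, the swollen fish should separate from controls more clearly than their siblings do.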